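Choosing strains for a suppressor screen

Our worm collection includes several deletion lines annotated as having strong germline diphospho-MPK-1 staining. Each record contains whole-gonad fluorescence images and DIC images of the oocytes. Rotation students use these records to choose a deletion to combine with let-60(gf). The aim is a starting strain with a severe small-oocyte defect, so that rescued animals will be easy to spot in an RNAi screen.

1. Reannotate each record for early pachytene, midpachytene, loop and proximal oocyte signal. Ranking by brightness could select a deletion that erases the defect you need. For example, rskn-1 loss adds loop signal but suppresses Ras-driven small oocytes.

2. Favor lines with early pachytene activation and small oocytes, because the Ras defect is attributed to that premature onset. Loop staining with normal oocytes gives no grounds to expect enhancement, especially if the gene encodes an ERK substrate.

3. Confirm each shortlisted pattern by staining marker-labeled mutant and wild-type gonads together. Archived images may differ in processing and exposure.

4. Cross candidates into both let-60(gf) and weak mpk-1, and score them with the single mutants at 20 and 25 °C, since interactions can depend on temperature. This step decides the choice. You want a deletion that worsens the small Ras oocytes and relieves the large mpk-1 oocytes. The reverse pattern identifies a gene that promotes output.

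5. Check HTP-1 phosphorylation before starting the screen, because a substrate gives separate evidence of what the kinase is doing.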